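A biochemist would naturally assume that a partly digested membrane complex is all present if it sinks normally through a density gradient. Yet a heavily labelled fragment can remain near the top, possibly loosened by detergent. Collecting just the main peak undercounts that region.

Someone growing adrenal tumour organoids in a gel dome might likewise harvest only the gel. Cells migrate, however, and form organoids outside it, so a productive well looks poor. Both workers collect from the expected place while some of their target sits elsewhere.

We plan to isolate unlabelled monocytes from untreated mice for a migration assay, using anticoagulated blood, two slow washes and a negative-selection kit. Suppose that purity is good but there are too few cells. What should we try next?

This plan also keeps one fraction unchecked against the rest, so cells that travel differently would go unnoticed.

| Target | Collected | Missed |
|---|---|---|
| Labelled protein | Main peak | Shed fragment |
| Organoids | Dome | Outside growth |
| Monocytes | Unbound cells | Possibly platelet-bearing cells |

Poor recovery could thus be mistaken for scarcity. Mouse blood neutrophils often carry platelets and are probably discarded with them during selection. Depleting donor platelets can more than double their yield, although the evidence is slight. For monocytes, this is only a lead.

Stain input, product and magnet-bound material for a monocyte marker and the platelet marker CD41. If double-positive cells accumulate in the waste, further washing will not help, because it clears only free platelets. Instead, seek approval to pilot intravenous anti-GPIbα, about 2 µg/g, several hours before bleeding. Verify over 90% depletion, and compare recovery and activation with isotype-treated donors.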